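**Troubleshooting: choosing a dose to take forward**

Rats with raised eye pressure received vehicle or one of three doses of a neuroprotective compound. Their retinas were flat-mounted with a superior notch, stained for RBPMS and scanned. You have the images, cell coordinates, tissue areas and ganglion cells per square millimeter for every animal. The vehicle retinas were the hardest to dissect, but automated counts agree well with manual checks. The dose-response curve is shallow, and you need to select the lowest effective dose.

**Check first:** Establish that the densities describe the same part of the retina. Dissection removes variable amounts of the periphery, where ganglion cells are sparse, so a trimmed mount reads denser even with perfect counting. If vehicle retinas lost more edge, their inflated densities will make the compound look weaker.

Losing an area fraction f of density d changes the true mean D to (D − f × d) / (1 − f). Removing a fifth of the area at one-third of the mean density adds about 17%. It also removes about 7% of the cells, so totals are biased too.

**Remedy:** Rebuild the curve from the region preserved in every retina.

1. At one spatial scale, outline each mount, excluding relief cuts, and locate the optic disc.
2. Give each tissue pixel a distance from the disc and an angle from the superior notch.
3. Close the cuts, which would otherwise reduce the overlap. Group pixels into thin rings, sort each ring by angle, drop the empty pixels within cuts, and lay it out as a centered row. Carry the counts along, and keep holes and folds in place as missing data.
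4. Align the masks from all four groups at the disc and take their intersection.
5. Divide each retina's count inside that intersection by its area. Refit the curve with one value per rat.

**Confirm:** Subtract each mount's area from the area of the union of all masks, and compare this missing tissue across doses. Inspect the margins, since small eyes and shrinkage also reduce area. How much extra edge diseased retinas usually lose is poorly established, so report both curves to show the effect in your samples.

Choose the dose from the shared-region curve, remembering that it cannot show protection in the excluded periphery.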